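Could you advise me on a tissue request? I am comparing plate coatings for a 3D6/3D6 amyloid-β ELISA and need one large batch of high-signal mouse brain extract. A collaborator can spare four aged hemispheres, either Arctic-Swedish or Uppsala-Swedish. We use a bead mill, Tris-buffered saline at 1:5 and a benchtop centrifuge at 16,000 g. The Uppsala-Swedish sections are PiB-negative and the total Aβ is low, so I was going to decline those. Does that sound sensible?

Ask for Uppsala-Swedish, ideally with a little Arctic-Swedish for comparison. Its PiB-negative plaques are diffuse, and your bead mill probably disperses them into pieces too small to pellet at 16,000 g. Dense Arctic-Swedish cores add greatly to total Aβ but mostly get discarded. The rapidly aggregating line can thus give more signal even with fewer small oligomers. For a 100,000 g extract, I would advise the opposite choice.

Support for this is limited, so test before committing the tissue:

1. Prepare a piece of each identically and record the supernatant volumes.
2. Borrow an ultracentrifuge and spin a portion of each at 100,000 g.
3. Titrate all fractions. The sedimentable share is 1 − C100/C16, using the concentrations after each spin.
4. Choose the larger value of 16,000 g supernatant volume times the dilution factor giving your desired signal.

With a high share, keep milling constant, add no clearing spin and mix while aliquoting. Otherwise, settling could masquerade as a coating difference. Confirm that early, late and thawed aliquots agree.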